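Is an untreated cell a resting cell? When MC3T3-E1 bone precursors are moved to a new dish, they switch on a stress signal for hours without any drug, possibly because spreading stretches their membranes. A control harvested that afternoon looks naturally stressed. Any routine step performed on responsive cells can leave such a mark on the measurement.

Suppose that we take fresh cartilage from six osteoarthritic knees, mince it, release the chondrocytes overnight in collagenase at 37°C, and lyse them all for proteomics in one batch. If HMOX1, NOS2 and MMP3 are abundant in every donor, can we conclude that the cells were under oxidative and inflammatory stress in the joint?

These cells also receive no drug, yet spend hours adapting to new surroundings. Digestion stands where replating stood, and the three proteins are the stress signal. Isolation raises all three, so the result would overstate stress in the joint. Agreement among donors is no defence, because every sample undergoes the same procedure.

Replated cells recover within a day, but waiting cannot recreate a knee. Fast digestion with a translation blocker also falls short, as short-lived proteins keep disappearing. Our rule is to fix cartilage lightly before digestion whenever live cells are unnecessary.

1. Place about 1.5 g of fresh fragments in 0.1% paraformaldehyde for 2 hours at 4°C, then wash in PBS. Do not use the 4% histology solution.
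2. Digest at 37°C with 0.1% pronase for 1 hour, then 0.1% type I collagenase overnight.
3. Pass the released cells through a 100 µm strainer, pellet and wash thoroughly.
4. Lyse in 5% SDS and prepare for LC-MS/MS. Expect about 7,000 proteins, and use these samples as your approximation of the joint.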